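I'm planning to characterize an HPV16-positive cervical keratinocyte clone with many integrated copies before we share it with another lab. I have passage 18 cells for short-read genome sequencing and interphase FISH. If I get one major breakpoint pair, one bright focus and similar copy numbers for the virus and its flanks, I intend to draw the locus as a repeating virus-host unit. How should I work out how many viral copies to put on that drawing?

Your clone has many copies, yet none of your planned readouts shows what lies beside each one. In HPV16 subclones of W12, virus-only tandem arrays coexist with alternating virus-host arrays despite all three signs you list. Add two experiments at passage 18.

First, identify the arrangements by fiber-FISH. Per 20 µL hybridization, use 200 ng of 8 kb viral probe and 620 ng of 25 kb flanking probe in different colors. Counterstain the DNA and score every virus-positive fiber, even without flanking signal. Spaced viral signals mark alternating arrays, and long continuous ones mark virus-only arrays. Fiber counts do not give copy shares.

Second, get your number from a Southern blot with a full-length viral probe and a diluted viral standard. Digest one aliquot with a non-cutter to reveal episomes, and another with a single-cutter whose predicted junction bands differ from genome length. A genome-length band represents head-to-tail repeats or episomes.

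Multiply total copies per cell by the junction bands' fraction of the single-cutter signal, and put that on your drawing as an approximate culture average.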